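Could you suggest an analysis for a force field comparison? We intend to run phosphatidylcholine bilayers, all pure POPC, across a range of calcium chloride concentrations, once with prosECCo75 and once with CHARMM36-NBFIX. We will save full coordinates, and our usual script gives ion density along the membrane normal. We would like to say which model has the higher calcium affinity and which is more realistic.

Build a binding isotherm for each model from direct ion–lipid contacts. Your usual script will draw two similar curves, concealing the fact that NBFIX binds much less calcium to POPC.

Treat a calcium ion as bound whenever at least one phosphate or carbonyl oxygen lies within 0.325 nm of it. Take the mean number of such ions over the equilibrated trajectory and divide by the number of lipids. Pair that value with the bulk concentration, read from the density plateau well away from the membrane. Before accepting a point, follow individual ions and confirm that they bind and unbind many times, as they do on POPC in both models.

To judge realism, put the experimental isotherm on the same axes. Expect prosECCo75 to sit a little under it and NBFIX further under. Support this with the shift in the headgroup α C–H order parameter relative to a salt-free run, set against NMR at equal bulk concentration.

Keep the density plots for describing the diffuse layer, and rank the affinities by the isotherms.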